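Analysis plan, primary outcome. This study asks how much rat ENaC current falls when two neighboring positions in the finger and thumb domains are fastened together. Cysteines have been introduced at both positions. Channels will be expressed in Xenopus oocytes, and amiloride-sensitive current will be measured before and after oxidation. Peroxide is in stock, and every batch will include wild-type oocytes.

We will compare peroxide with a 40-second application of 1 µM copper sulfate in wild type, both single mutants and the double. Peroxide can cause DTT-resistant inhibition through an unpaired cysteine, which wild-type normalization would misassign to linking. Copper may avoid this, though evidence across sites is lacking. The reagent that perturbs controls least will supply the outcome.

With R denoting the fraction of current remaining, inhibition will be approximated as 1 − R_double × R_wildtype / (R_single1 × R_single2). Attribution to linking will require persistence after washout and reversal by 10 mM DTT.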